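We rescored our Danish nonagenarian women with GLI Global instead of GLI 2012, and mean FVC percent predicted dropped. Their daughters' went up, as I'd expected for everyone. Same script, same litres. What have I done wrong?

Probably nothing. GLI Global predicts smaller volumes than the GLI 2012 Caucasian equations through most of adulthood, which is why the daughters went up. But it was refitted with a flatter decline, and in women of average height its predicted FVC overtakes the Caucasian value at about 78, earlier if taller. The mothers' litres are therefore divided by a larger prediction.

The likely reason, though unconfirmed, is that each ancestry group got one weight per sex across all ages. Europeans have the largest volumes and dominate the oldest data, so the changing mix holds the curve up.

You can check your results quickly, in this order:

1. Put three mothers and three daughters through the official GLI online calculator under both sets, comparing predicted litres with your script's. If they match, your calculation is sound. Include your oldest woman aged 95 or under.

2. Hold height at the mothers' average and plot predicted FVC from 55 to 95 under both sets. Expect smooth curves that cross, whereas a sudden step suggests a lookup error.

3. Check anyone over 95, where both sets end. Software may cap the age, extrapolate or return a missing value, so make sure both means include the same women.

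4. If the calculator disagrees, check that the script switches the age spline table as well as the coefficients, and that the 2012 run used the Caucasian group. The rspiro package in R gives you an independent implementation to fall back on.

If it all checks out, keep the results and report the reversal as a property of the equations. Both rest on very few people over 90, so which better describes healthy ageing is uncertain. Use whichever set you prespecified, with the other as a sensitivity analysis, and say how you handled ages above 95. If you need a comparison without ancestry assignment, GLI 2012 Other keeps the 2012 age curve. Z scores are preferable to percent predicted because they allow for the wider spread in old age, though they inherit the same curves and sparse data.

Be most careful when comparing mothers with daughters, since GLI Global alone will make the mothers look worse relative to them. For associations within the nonagenarians, I'd analyse FVC in litres adjusted for age and height, which removes the dependence on either reference.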